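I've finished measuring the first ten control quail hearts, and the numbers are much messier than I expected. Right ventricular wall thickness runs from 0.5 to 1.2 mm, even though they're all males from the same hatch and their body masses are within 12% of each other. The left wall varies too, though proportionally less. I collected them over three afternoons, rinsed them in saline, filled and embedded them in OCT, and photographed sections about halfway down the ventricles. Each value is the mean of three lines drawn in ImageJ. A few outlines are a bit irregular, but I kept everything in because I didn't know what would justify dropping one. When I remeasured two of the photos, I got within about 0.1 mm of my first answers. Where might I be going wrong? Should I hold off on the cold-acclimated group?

Most likely the hearts were frozen at different degrees of stretch. Variable OCT filling and contraction affect the thin right wall most, and your 0.1 mm repeatability can't explain that spread. Even one stroke volume can split it during freezing, so check the irregular outlines. Section level and angle come next.

Plot thickness against cavity area, marked by afternoon. Thin walls around large cavities suggest distension, while clustering by day suggests handling. Exclude only for defined faults, such as tears or oblique cuts.

Yes, hold off until a few spare hearts give consistent results. Relax them in cold saline with about 50 mM KCl and fill each ventricle with half its predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, where M is heart mass in grams. Reduce that fraction if walls tear, and cut at a measured fraction of ventricular length. Collect fresh controls alongside the cold group. If hypertrophy is the question, weigh the right free wall against left ventricle plus septum, which sidesteps filling altogether.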